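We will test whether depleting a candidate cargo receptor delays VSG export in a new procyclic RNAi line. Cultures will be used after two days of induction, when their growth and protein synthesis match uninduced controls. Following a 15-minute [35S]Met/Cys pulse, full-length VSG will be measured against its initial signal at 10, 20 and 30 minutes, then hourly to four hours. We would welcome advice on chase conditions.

Most readers will ask whether silencing simply makes the cells sick, but normal growth and synthesis answer that.

My concern is that the calculation needs a signal's source to be silent during measurement. Sources regarded as off frequently produce enough to cover a real change. In plant cells, a luciferase reporter for the hormone cytokinin is expressed even without hormone, and overnight accumulation probably explains why most of its response disappears from view.

Here the source is incorporation during the chase. Any that persists will replenish full-length VSG and leave the initial reference too low, so you would underestimate the transport rate. The standard tenfold dilution into complete medium does not always prevent this. Some lines like yours continue labeling for up to 30 minutes, for reasons not yet established.

Please specify cycloheximide from the start of the chase, unless a pilot shows that dilution is enough. Test no drug and 10–100 µg/mL in both induced and uninduced cultures, immunoprecipitating cells and medium at 0, 5, 10, 20 and 30 minutes. If the combined signal rises without drug, adopt the lowest dose that holds it steady. Have that dose ready in nine volumes of prewarmed medium, chill the first sample immediately after mixing, and treat both cultures identically.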